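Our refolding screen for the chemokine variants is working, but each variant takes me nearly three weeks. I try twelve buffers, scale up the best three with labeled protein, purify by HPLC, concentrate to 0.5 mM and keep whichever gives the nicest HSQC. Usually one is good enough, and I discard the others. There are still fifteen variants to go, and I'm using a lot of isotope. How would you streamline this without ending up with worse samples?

I'd choose the buffer with unlabeled protein and make just one labeled prep per variant. That alone cuts isotope use by about two thirds. Once correctly folded and purified, a chemokine should give the same spectrum whichever buffer it refolded in, so the screen mainly needs to measure the yield of the right disulfide isomer.

Look through your results for the two or three buffers that usually win, and test those on four or five variants in parallel, using 0.1 to 0.5 mg each. Compare them by analytical reversed-phase HPLC against wild type. The native form usually gives a sharp peak eluting before the reduced protein. Intact mass confirms oxidation, at 2 Da lost per disulfide, but cannot distinguish isomers.

Scale up the winner, keeping protein concentration and redox ratio unchanged. Refold only part of the labeled inclusion bodies and freeze the rest as insurance. Check the HSQC at 50 to 100 µM, which is usually ample on a cryoprobe and reduces the self-association common in chemokines. Concentrate further only if later experiments require it.

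Validate this on one or two finished variants to confirm that HPLC picks a sample as good as your HSQC winner. Keep the full twelve-buffer screen for failures and variants with altered cysteines. Before rejecting a prep whose peaks cluster near 8 ppm, rerun an aliquot at about 20 µM with many more scans and up to 10 mM CHAPS. Aggregation, which HPLC normally misses, can make folded protein look unfolded, so keep the prep if dispersed peaks like those of wild type appear. Save misfolded labeled fractions too, since you can reduce and refold them again.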